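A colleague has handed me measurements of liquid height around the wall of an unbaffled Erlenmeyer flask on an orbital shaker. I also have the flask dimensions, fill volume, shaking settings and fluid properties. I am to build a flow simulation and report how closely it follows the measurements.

Make the base meet the cone tangentially before meshing. For corner radius r and cone angle α from vertical, I will carry the arc through 90° + α, up to height r(1 + sin α). A simple quarter circle leaves a crease that looks negligible but can pull the crest and tail down by as much as 15 mm or so and create a false shoulder. Adjusting wetting or resolving the water film is unlikely to recover that. The penalty is uncertain across conditions, so I can run both walls to learn mine.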